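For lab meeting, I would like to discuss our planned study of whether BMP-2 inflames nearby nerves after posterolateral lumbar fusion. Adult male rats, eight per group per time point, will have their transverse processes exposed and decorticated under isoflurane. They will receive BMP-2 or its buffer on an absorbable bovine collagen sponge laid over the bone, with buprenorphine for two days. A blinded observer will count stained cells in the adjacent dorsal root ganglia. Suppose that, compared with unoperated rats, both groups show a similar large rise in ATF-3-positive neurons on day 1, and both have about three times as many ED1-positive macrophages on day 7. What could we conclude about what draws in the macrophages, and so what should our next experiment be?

The tempting reading is that surgery injures sensory axons, the injured neurons recruit macrophages, and BMP-2 adds little. ATF-3 marks neuronal injury or stress, it rises first, and injured ganglia do attract macrophages. That would send me towards gentler surgery or blocking a neuronal signal such as CCL2.

But what separates these groups from unoperated rats? Both received anaesthesia, buprenorphine, exposure, decortication and a bovine collagen sponge. The comparison cannot distinguish among these, and ATF-3 appearing first does not show that the same cause produced both findings.

Brief isoflurane and two days of buprenorphine seem poor explanations for tripled macrophages on day 7. Blinding makes counting bias unlikely. BMP-2 is evidently unnecessary for the response, although eight rats per group could miss a modest contribution, especially against a high background.

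The sponge is harder for me to dismiss. It is the customary carrier, but nothing here shows that it is inert. It is foreign protein, cleared partly by macrophages, and probably still present near the ganglia on day 7. Surgery could cause the early ATF-3 rise while the sponge causes or amplifies the later macrophage response. That is only a possibility, but it would produce exactly these results. Even successful CCL2 blockade would not settle it, because either route could use that signal.

I would conclude only that something shared by the operated groups increases ED1-positive cells, whether through recruitment or activation of residents. The next experiment should compare identical exposure and decortication with and without the buffer-soaked sponge, alongside unoperated rats, with the same analgesia in both operated groups and blinded counts on days 1 and 7.

If macrophages stay equally high without the sponge, the operation is sufficient. If they fall while ATF-3 still rises, the implant contributes, and it could be masking an effect of BMP-2. I am fairly confident that ATF-3 will rise either way, but I only lean towards surgery explaining most of the macrophages. My one precaution is to size the groups, using your observed variance, to detect a partial reduction.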